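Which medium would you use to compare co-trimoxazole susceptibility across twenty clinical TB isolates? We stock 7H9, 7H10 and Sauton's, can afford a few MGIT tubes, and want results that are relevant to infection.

I'd use 7H9 with 10% OADC in broth microdilution, with and without vitamin B12. It supports most clinical isolates, is affordable for twenty, and lets you compare the B12-free results with published MICs. None of your media reproduces infection, so relevance will come mainly from relating the MICs to drug exposure and confirming a few in macrophages.

All three lack B12, which TB appears to obtain from its host. B12 represses the methionine synthase MetE, so isolates with defects in the alternative, MetH, cannot recycle methylfolate and become much more sulfonamide susceptible. Start with 1 µM cyanocobalamin, protected from light, with its own drug-free controls. Few isolates may shift. If MICs or control growth fall, sequence metH and retest with B12 plus 1 mM methionine to check for simple methionine starvation.

Sauton's is useful if you want defined conditions without albumin, but clinical isolates can grow unevenly in it, and poor growth can masquerade as susceptibility. Keep 7H10 for inoculum counts and for agar dilution when broth endpoints are unclear. Whichever you use, stick to one lot of medium and supplement and avoid casein digests or yeast extract, because PABA and methionine antagonize sulfonamides. Leave Tween out of the assay broth, since it can alter susceptibility.

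Test trimethoprim and sulfamethoxazole at 1:19, in twofold steps covering about 0.6 to 152 µg/mL sulfamethoxazole (down to 0.03 with B12), which supplies most of the activity against TB. Aim for 10^5 CFU/mL and check it by plating, as heavy inocula readily inflate sulfonamide MICs. Include H37Rv, which has intact MetH, in each run and test every isolate on at least two separate days.

Read when each isolate's drug-free control shows good growth, usually at 10 to 14 days, allowing up to 21 for slow growers. Sulfonamides trail, so use 80% inhibition as the endpoint. A fivefold dilution of the grown control, made on reading day, gives you a handy reference for 20% growth.

Spend the MGIT tubes on H37Rv and the isolates with the highest and lowest MICs. MGIT contains modified 7H9, so it checks your method without being any closer to infection. Those same isolates, plus any that shift with B12, are the ones to take into macrophages.

Report the MICs themselves, since there is no validated TB breakpoint, and pursue only reproducible differences of fourfold or more. When comparing with plasma concentrations, allow for sulfamethoxazole being roughly 70% protein bound.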